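How much of a specimen has to survive for a measurement to work? I've been reading that fluorescent lactate sensors still distinguish fly genotypes after the brains are briefly fixed in the cold. Metabolism has stopped, but relative differences stay readable, possibly because each sensor is held in its last shape.

Then there are insect brain slices set in gel and digested with protease for expansion microscopy. A second round of antibodies can improve their signal even after digestion, perhaps by reaching newly exposed sites or leftover antibody fragments. Both methods get by on a durable remnant.

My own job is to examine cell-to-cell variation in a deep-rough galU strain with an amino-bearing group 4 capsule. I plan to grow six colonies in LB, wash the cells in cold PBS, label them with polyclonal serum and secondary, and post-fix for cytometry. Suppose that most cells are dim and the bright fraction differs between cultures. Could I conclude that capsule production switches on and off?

I've arranged for detection to precede any harsh chemistry, a precaution that buys little wherever the detected feature is tough. Formalin is my equivalent of the protease, and polyclonal binding to this capsule withstands it. Unlike those cases, mine also has a target that probably falls off untreated cells. Live staining alone can give low, scattered readings, so I could mistake handling losses for regulation. Post-fixing comes too late to help.

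I couldn't claim switching, then. I should fix before washing, so that formaldehyde can act on the amino groups, probably anchoring the chains. I'll split each culture, pellet one half gently, and agitate it overnight at room temperature in PBS with 0.5% formalin before staining. Both halves get polymer-negative and preimmune controls. I'll pursue switching only if distinct dim and bright populations persist in the cells fixed first.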